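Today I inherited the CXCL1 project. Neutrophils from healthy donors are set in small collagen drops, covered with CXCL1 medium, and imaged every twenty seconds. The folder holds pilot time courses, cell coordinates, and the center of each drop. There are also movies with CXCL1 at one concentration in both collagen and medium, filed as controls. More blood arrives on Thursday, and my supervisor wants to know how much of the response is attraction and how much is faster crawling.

My first instinct is to subtract the controls' outward movement, but I only know that the added CXCL1 was equal. Collagen might adsorb some, leaving more free outside. I would then be subtracting attraction from attraction, and even a slight drift could halve a weak response. Direction needs a different reference.

1. For every donor I will put CXCL1 in the medium only (gradient), nowhere (baseline), in both places (uniform), and in the gel only (reversed).

2. I will hold the frame interval constant and track stationary beads in the gel. Very short intervals turn position jitter into apparent speed, while long ones miss turns.

3. I will fix one analysis window from the pilots, since outward movement can peak around five minutes and fade after ten.

4. With r as distance from the center, I will compute outward velocity v = mean[r(t+Δt) − r(t)]/Δt and speed s = mean(step length)/Δt for each frame. The chemotactic index is v/s.

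5. Once baseline v proves close to zero, I will take v(gradient) − v(baseline) as chemotaxis, with confidence intervals across donors. This is the choice that most protects my answer.

6. Faster crawling, or chemokinesis, will be s(uniform) − s(baseline).

7. I will list v(uniform) by itself. If it is positive, subtracting it gives a conservative figure, and finding no difference cannot exclude attraction.

8. I will look for negative v in the reversed drops. Its size need not match, because those cells have a different exposure history.

9. Baseline cells barely move, so they cannot expose artifacts of crawling. I will randomly rotate stimulated tracks about their starting points, staying away from the rim, and check that the real v exceeds the resulting distribution.

The drift has little evidence behind it, and consumption by cells or edge effects could also contribute. I will therefore borrow no fixed correction. If my uniform drops show no drift, the simple subtraction is acceptable after all.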